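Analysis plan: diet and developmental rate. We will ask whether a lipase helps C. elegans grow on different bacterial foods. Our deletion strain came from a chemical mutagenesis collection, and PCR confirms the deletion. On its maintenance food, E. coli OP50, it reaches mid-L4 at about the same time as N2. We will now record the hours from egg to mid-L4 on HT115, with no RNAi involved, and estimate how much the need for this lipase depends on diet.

A difference between diets could come from any mutation the strain carries, and PCR checks only one locus. The stock RB2355, for example, has a background mutation in the copper importer gene chca-1 that is nearly silent on OP50 but roughly doubles development time on HT115. Our conclusion will therefore rest mainly on whether independent lipase alleles agree on pure HT115.

1. We will place bleached eggs of the stock and N2 on each food. Bleaching is essential because transferred worms carry bacteria, and even 1% OP50 can mask such a defect. We will time three replicates of over 50 animals at 20°C, allowing at least five days.
2. We will delete the lipase gene in our own N2 by CRISPR and time that strain identically. If this null grows normally while the stock lags, we will suspect the stock's background.
3. We will outcross the original allele and establish several homozygous lines. A second mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n. Six leave about a 2% chance if it is unlinked but 74% at 5 cM, so crossing alone is insufficient.
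4. We will retest every line on pure HT115, keep siblings on OP50, and retain lines that carry the deletion and match the CRISPR strain. Delay in every line could still reflect linkage.
5. If unexplained delay persists, we will try 10 µM copper chloride on separate plates. Rescue would suggest copper deficiency, although other causes are possible. We will identify the gene by mapping, sequencing and transgenic rescue, then select recombinants by genotyping both loci.
6. Using validated lines, we will calculate the mutant's delay relative to N2 on HT115 minus its delay on OP50 for each replicate.

We will attribute a diet effect to the lipase if both alleles share it and the wild-type gene rescues it. The precedent is a single stock, so only these checks can tell us whether ours is affected.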